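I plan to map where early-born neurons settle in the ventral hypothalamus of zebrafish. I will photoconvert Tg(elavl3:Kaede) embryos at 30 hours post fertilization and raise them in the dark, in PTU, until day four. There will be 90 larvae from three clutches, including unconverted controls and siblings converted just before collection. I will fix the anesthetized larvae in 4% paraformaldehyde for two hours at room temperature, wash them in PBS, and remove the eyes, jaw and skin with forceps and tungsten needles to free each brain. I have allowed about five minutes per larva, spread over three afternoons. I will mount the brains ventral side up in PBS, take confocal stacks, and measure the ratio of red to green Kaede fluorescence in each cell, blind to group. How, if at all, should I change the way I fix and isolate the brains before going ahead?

The measurement depends on keeping both forms of Kaede fluorescent and the ventral hypothalamus in one piece. Two hours in 4% paraformaldehyde is a moderate fixation for something as small as a four-day larva. I expect it to penetrate fully and firm up the brain while leaving useful fluorescence. There is no methanol, clearing solvent or heating afterwards to denature the protein, so I see no reason to alter the chemistry.

Fixation could dim the red and green forms unequally, which would shift the ratio. But I am comparing cells across identically treated brains, and the unconverted and freshly converted siblings show me the two ends of the scale after that same treatment. Stray conversion under the dissecting lamp is another possibility, though conversion mainly needs violet or ultraviolet light, and any appreciable amount would appear as red signal in the unconverted controls. Neither worry calls for an extra step.

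The dissection deserves more thought, because the hypothalamus lies just above the roof of the mouth and I will be pulling tissue away beside it. Still, fixed brains at this age should be firm enough to separate with forceps and needles, and a torn ventral surface should be obvious in the stacks. Leaving the heads intact would avoid that handling, but would put jaw cartilage and other tissue between the objective and the cells I care about. PTU removes pigment without removing that obstruction, so the dissection earns its place. Mounting ventral side up then gives me the shortest light path, limiting any difference in how red and green fade with depth.

As for time, 90 larvae at five minutes each comes to seven and a half hours, or two and a half per afternoon. That is manageable, even if the first few go slowly. The larvae will already be fixed and washed, so those dissected last will be neither developmentally older nor fixed for longer, and I expect little change over a couple of days in ordinary cold, dark storage.

I am fairly confident that the method suits the question. I will go ahead with the fixation and isolation as planned.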